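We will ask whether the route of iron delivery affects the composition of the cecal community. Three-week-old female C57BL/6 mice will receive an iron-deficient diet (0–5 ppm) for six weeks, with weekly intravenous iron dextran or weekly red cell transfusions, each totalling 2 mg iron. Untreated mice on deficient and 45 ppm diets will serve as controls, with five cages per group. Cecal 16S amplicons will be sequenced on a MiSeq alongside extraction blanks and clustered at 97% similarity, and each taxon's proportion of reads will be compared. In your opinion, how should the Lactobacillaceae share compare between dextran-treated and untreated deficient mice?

I start from the fact that lactobacilli need little or no iron, relying largely on manganese. Six weeks of deficiency should therefore favour them over iron-dependent cecal anaerobes.

Could intravenous iron simply miss the gut? Macrophages process the dextran, and mice have no regulated iron excretion, but some iron reaches the lumen in shed epithelium and bile. Replete mice also absorb less of what the diet supplies. At roughly 3 g of food daily, this diet provides at most about 15 µg, whereas the injections average nearly 50 µg daily. Even modest transfer would matter against that background, and 2 mg should substantially restore a mouse's iron status.

I also wonder about total bacterial load. If competitors expand, the Lactobacillaceae proportion could fall with no loss of cells, and a doubling of the community would halve it. That is plausible, but the question concerns share, so it leaves the prediction intact. A claim about absolute numbers would need 16S qPCR or a spike-in.

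I expect a lower Lactobacillaceae share in dextran-treated mice than in untreated deficient mice, shifting towards the 45 ppm controls as iron-requiring groups such as Clostridia recover, though not necessarily matching them.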